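Dear colleague,

To collect B cells with mutated antibody genes from immunised mice, immunologists often sort for a marker called GL7. This misses one mutated population, probably because cells shed the marker as they mature into plasma cells. The harvest therefore overrepresents early stages. Sequencing the rejected fractions is how to discover the loss.

Modellers have similar trouble with FTMap, which finds drug-binding pockets by counting clusters of simulated probes. A threshold suited to soluble proteins rejects many real pockets in membrane receptors, probably because the probes are spread among competing spots. In both fields, a trait of the best-known positives has become compulsory for all of them.

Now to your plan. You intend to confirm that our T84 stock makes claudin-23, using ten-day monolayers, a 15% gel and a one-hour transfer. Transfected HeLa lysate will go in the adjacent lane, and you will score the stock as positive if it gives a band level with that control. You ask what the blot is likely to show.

Your scoring also makes one trait compulsory, and such rules cannot find a true case that lacks it. Matching the control is your GL7, or your probe threshold, and the native protein is the candidate turned away. I expect a handsome HeLa band with little or nothing beside it, and a good stock wrongly condemned.

Neither example tells us where to look instead. That comes from knowing that claudin-23, although 32 kDa in transfected HeLa, migrates near 130 kDa in T84. An oligomer that withstands SDS is the probable explanation, but the evidence is slim. Please switch to a gradient gel and a transfer covering 15 to 250 kDa, and image the entire lane. Size gives no proof either way, so add two independent shRNAs and a non-silencing control, equally differentiated. Believe the band that both shRNAs diminish.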